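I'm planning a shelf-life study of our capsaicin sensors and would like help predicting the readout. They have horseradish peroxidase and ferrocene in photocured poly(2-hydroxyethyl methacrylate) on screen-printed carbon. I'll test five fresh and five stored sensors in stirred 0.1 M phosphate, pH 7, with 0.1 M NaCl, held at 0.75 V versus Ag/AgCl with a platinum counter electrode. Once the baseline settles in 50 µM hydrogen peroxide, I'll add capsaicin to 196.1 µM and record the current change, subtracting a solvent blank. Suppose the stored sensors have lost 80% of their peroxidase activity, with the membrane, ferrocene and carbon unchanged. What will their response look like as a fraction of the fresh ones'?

Let's follow a capsaicin molecule into the membrane. For the current to report peroxidase activity, the enzyme should oxidise it using peroxide, and the oxidised product should then collect electrons from the electrode, directly or through ferrocene. That requires an electrode at a potential low enough to supply them.

But we have been holding the carbon at 0.75 V while the baseline settles. This is several hundred millivolts above ferrocene's redox potential, so the accessible mediator is already ferrocenium and stays that way. The reduction that would report enzyme turnover is essentially shut off. Our capsaicin molecule diffuses on and meets carbon positive enough to oxidise its phenol group, which at pH 7 needs only roughly 0.3 to 0.5 V. It gives up its electrons without any enzyme, and it finds the same membrane and carbon in fresh and stored sensors.

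Could peroxide also react at the electrode? It may contribute a little, but its oxidation on plain carbon is sluggish, and that current is already in our baseline. Capsaicin's direct current appears only when we add it, so neither the baseline nor the solvent blank removes it.

What if our molecule meets active enzyme on the way in? It is then oxidised before reaching the carbon, which tends to reduce the anodic signal. With 50 µM peroxide against 196.1 µM capsaicin, and at most two phenols oxidised per peroxide, we expect only partial interception. The stored membrane would intercept less, letting as much or more capsaicin through.

So we should expect the stored sensors to give about the same response as fresh ones, a fraction near 1 or somewhat above, rather than 0.2. The test would make degraded sensors look healthy. We should confirm this with enzyme-free membranes, then run the study near 0.2 V or below, at a potential where the capsaicin response demonstrably requires both enzyme and peroxide.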